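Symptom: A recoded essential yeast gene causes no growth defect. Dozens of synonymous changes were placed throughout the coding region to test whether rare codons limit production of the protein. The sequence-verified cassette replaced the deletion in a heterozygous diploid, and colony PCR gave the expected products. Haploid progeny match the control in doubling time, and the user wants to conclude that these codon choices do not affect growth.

Possible cause: The haploids may be only partly recoded. Native sequence on the other chromosome can serve as a template for recombination or repair, removing changes while leaving the marker correctly placed. Product sizes cannot distinguish these alleles, and the cassette's sequence describes only the starting DNA. The likelihood of such loss is not well established.

Check: Prepare genomic DNA from haploids of several independent integrants. Sequence across the entire gene and compare every altered codon with the design, taking special care at the cassette ends and far from the marker. Overlapping peaks suggest that a native copy is also present. Confirm four viable spores and 2:2 marker segregation, and sequence the diploid's integrated copy if marked spores are missing.

Remedy: Measure growth in fully recoded isolates. If native codons persistently return, carry the recoded gene and its own promoter on a centromeric plasmid, sporulate, and isolate deletion haploids containing it. Verify their sequence. Use the native gene on an identical backbone as the control, since plasmid copy number varies.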